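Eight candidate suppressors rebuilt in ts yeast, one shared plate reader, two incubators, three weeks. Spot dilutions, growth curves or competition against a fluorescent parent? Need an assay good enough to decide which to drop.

I'd use spot dilutions. They're good enough for a keep or drop decision, all eight fit on two plates with controls, and you won't need the reader.

Grow two independent clones of each at permissive temperature, adjust to OD600 0.5, and spot 3 to 5 µl of six fivefold dilutions on well dried plates. Put the ts parent and wild type on every plate, and include the original suppressed isolates if you have them. Photograph on days two, three and four.

Keep one incubator permissive. Run the other at your selection temperature in week one, then about 2°C lower in week two, aiming for where the parent just fails, since weak suppressors show best there. Use week three to repeat the more informative condition from fresh cultures. Keep plates unstacked beside a thermometer, because one degree can change the result.

Keep candidates whose clones both beat the parent by at least one dilution step in repeat runs, and drop those that match it at both temperatures. If sister clones disagree, test a third.

Growth curves are worth booking only if a borderline candidate gives larger colonies without growing further down the series. Competition is better for ranking differences of a few percent, but usually needs flow cytometry and a control for the marker's cost.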